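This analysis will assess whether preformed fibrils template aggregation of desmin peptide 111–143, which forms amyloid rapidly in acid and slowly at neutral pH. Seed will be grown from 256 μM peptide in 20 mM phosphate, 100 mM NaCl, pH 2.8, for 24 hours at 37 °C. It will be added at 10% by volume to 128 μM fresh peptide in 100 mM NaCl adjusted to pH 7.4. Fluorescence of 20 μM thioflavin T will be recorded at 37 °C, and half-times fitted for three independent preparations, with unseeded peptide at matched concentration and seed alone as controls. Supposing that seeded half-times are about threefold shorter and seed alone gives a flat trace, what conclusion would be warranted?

The fresh peptide is in saline adjusted to pH 7.4, with no buffer to hold it there. Adding seed at 10% by volume brings in 2 mM phosphate at pH 2.8, which becomes the main buffer in the well.

That is enough to matter. The seed solution contributes roughly 0.5 mM of readily released acid, and the remaining dihydrogen phosphate would need more than 1 mM base to reach pH 7.4. Against this there is only about 115 μM fresh peptide, whose side chains can absorb a few protons per molecule. As a rough estimate, the seeded wells will fall to pH 3.5–5, while the unseeded wells stay near neutral. Because this peptide aggregates rapidly in acid, that shift could produce a threefold shorter half-time with no templating at all.

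Neither control separates these explanations. The unseeded sample matches peptide concentration but receives no acid. The flat seed-only trace shows that the seed does not generate a rising signal by itself, but says nothing about how its buffer affects fresh peptide. Three independent preparations would simply reproduce the same pH difference.

The warranted conclusion is therefore only that adding the seed preparation accelerates aggregation. Templating may contribute, but it would not have been demonstrated.

To test it, the reaction will be run in 50 mM phosphate at pH 7.4, with NaCl unchanged, and the unseeded wells will receive 10% of the same pH 2.8 buffer. The final pH will be measured in both mixtures, and seed alone will be followed in this buffer to check that the fibrils persist. If seed still shortens the half-time at matched pH, and does so progressively as more fibrils are added in a constant volume, the result will support templating. If the advantage disappears, the original acceleration is best attributed to acidification.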